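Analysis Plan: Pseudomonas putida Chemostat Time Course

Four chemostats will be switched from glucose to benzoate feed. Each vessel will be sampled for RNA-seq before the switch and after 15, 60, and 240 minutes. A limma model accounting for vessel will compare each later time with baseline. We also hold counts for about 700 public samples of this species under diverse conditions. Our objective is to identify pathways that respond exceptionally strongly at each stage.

Before enrichment testing, we will regress transcriptional plasticity (TP), each gene's general variability across conditions, out of its log2 fold change (LFC). Otherwise, habitually variable pathways could lead at every time point while constrained ones go unnoticed. Pairing by vessel and moderating variances address replicate noise but leave these differences in range untouched.

**Reference data.** TP will come from the public collection, because our own samples cover only one perturbation. We will remove genes under 150 bp, normalize by trimmed mean of M-values, and calculate reads per kilobase per million (RPKM). We will exclude genes unexpressed in over 1% of samples or in the lowest 1% of Shannon diversity, and samples with over 5% of genes unexpressed.

**Estimation.** Each gene's standard deviation of log2(RPKM + 1) will be fitted against its mean by LOESS (span 0.7, degree 1). TP will equal the residual plus the average fitted standard deviation.

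**Adjustment.** At each time, we will retain genes with a TP value and adjusted P < 0.05. For induced and repressed genes separately, we will fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1). Scores will equal sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value.

**Enrichment.** We will run preranked gene set enrichment on descending scores and on the same genes' raw LFC, classifying pathways as gained, lost, or consistent at adjusted P < 0.1.

**Checks.** The Spearman correlation between TP and magnitude should fall from positive to near zero, or we will revisit the span. Regulons should score more uniformly, with gained pathways tending toward low TP and lost ones toward high TP. Contrasts with no initial trend or too few significant genes will remain unadjusted.

**Reporting.** Lost pathways may still be responding within their usual range. Because superiority over Wald-type ranking is untested, we will report both and confirm new hits independently.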